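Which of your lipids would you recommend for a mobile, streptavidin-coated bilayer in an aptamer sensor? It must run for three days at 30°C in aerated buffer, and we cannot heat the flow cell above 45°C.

I'd use DPhPC (diphytanoyl phosphatidylcholine) with 0.5 to 1 mol% biotinyl-cap-DPPE. Its saturated, branched chains resist oxidation and stay fluid at 30°C, with no heating needed for deposition.

Fuse 50 nm vesicles at about 0.5 mg/mL onto freshly cleaned glass in HEPES saline, adding 2 to 5 mM calcium if rupture is poor. Rinse, add streptavidin at about 5 µg/mL, then rinse again before adding the aptamer. Keep biotin low, since crowded streptavidin loses mobility.

POPC is the fallback if fusion proves troublesome. It forms bilayers readily and oxidizes slowly enough that it may well last three days, especially in the dark.

Check labelled streptavidin by FRAP at the start and at 72 hours. Use sterile buffer and a bubble trap, as one passing bubble can strip the bilayer.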